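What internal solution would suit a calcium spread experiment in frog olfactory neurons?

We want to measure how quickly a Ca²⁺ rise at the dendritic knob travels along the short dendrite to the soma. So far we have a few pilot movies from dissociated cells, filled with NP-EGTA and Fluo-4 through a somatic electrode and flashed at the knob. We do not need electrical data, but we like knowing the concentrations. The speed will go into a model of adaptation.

I would leave out the electrode and load membrane-permeant AM esters. Your signal is heading toward a reservoir of unspent cage, itself a chelator, which probably soaks up the arriving Ca²⁺. Native buffers are also washing out. Your model could inherit a speed that is severalfold too low, however well defined the solution.

Try 20 µM each of NP-EGTA AM and Fluo-4 AM, freshly diluted from 4 mM DMSO stocks, with 250 µM sulfinpyrazone to retain the dye. Rodent cochlear tissue takes 40 minutes at 37°C in DMEM, but frog neurons need their own saline, cooler conditions, and possibly lighter loading. Rinse three times and image promptly.

Illuminate about 5 µm around the knob for 5 ms, going longer only if the soma shows nothing. Express fluorescence as fractional change from baseline, then regress distance on half-rise time to get speed. Only compare similarly sized responses from one batch.

The evidence is limited and comes from hair cells, so check the effect by comparing intact and patched neurons yourself.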